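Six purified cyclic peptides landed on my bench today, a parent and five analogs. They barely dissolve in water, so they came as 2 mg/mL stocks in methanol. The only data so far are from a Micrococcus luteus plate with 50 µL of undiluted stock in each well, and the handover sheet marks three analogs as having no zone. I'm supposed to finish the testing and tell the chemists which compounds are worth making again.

Writing "inactive" beside those three could throw away a good antibiotic. Each well held 100 µg, which feels like a generous test, since I'd expect poor solubility merely to level off the response. But a hydrophobic peptide can give its widest zone at a modest dose and none at ten times that dose. I need to look lower before judging anything.

First I'll test all six at 0.05, 0.5, 5, 50 and 100 µg per well, always in 50 µL, with a methanol control. I'll record mass divided by volume too, which runs from 0.001 to 2 mg/mL. This wide screen matters more than anything else I do.

Next I'll add twofold steps on either side of each best dose, particularly between the highest dose that inhibits and the blank above it. I'll space those wells for the largest pilot zone plus a margin, since the middle doses may need the most room.

Any blank high dose gets repeated beside an active dilution from the same tube. If only the dilution inhibits, I can rule out a dead stock or an insensitive lawn.

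I'll make the first comparison of analogs near the parent's best dose, but none gets dropped until its whole series is blank. The chemists will receive plots with every dose, including the blanks, and the lowest active, best and highest active doses. I won't force a rising or saturating curve through a decline.

If I see one, I can look for precipitate and run broth dilutions, reading every concentration. Continued inhibition in concentrated broth would hint at poor delivery through agar, though neither check is a validated diagnostic. The evidence for this behavior is narrow, and its cause and frequency are unknown, so my own plates must decide. Any compound whose zones rise steadily gets the standard analysis within the tested range.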